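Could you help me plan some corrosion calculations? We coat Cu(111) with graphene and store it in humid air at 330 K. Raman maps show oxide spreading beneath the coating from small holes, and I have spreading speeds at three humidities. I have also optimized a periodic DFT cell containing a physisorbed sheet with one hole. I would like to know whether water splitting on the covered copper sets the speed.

Calculate the pathway twice, because you do not know where the sheet sits during corrosion. Ordinary relaxation lets it slide to suit every intermediate, which an extended coating may not do. Freezing it prevents lifting and probably exaggerates repulsion.

Start both series from your optimized cell, relaxing the adsorbates and upper copper layers. In one, free the graphene completely and record its displacement. In the other, hold every carbon atom at its starting x and y while z relaxes. Individual barriers could differ by many tenths of an electronvolt, in either direction.

Run nudged elastic bands for water entry through the hole, splitting, subsequent oxidation and product escape, with bare copper as a reference. Entry is essential, since slow supply could make the splitting barrier irrelevant.

Build a separate kinetic model for each series using k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors. Scale each forward and reverse pair together to see what controls spreading, then compare with your humidity data. Trust shared conclusions and give the rest as ranges.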